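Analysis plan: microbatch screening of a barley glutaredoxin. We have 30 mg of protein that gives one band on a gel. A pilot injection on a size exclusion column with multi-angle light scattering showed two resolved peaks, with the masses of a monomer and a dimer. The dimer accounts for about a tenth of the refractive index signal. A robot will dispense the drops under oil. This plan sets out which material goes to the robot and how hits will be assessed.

We will not allocate protein from the pilot trace alone. Resolved peaks mean that any exchange is slow, so a scarce dimer could predominate after several cold days.

We will hold 12 mg at 4 °C and several mg/mL, because dilution favours monomer. The remainder will be separated and dispensed immediately, omitting the valley fractions.

Identical injections of the held sample, daily for at least three days, will give f = dimer area / (monomer area + dimer area). We will fractionate it when f plateaus, or sooner if void material rises or recovery drops. Reducing and nonreducing gels will check for cleavage and disulfides.

The robot will be booked for that same day. Both species will receive identical screens at equal mg/mL and temperature, with leftovers flash-frozen at once.

Each pool will be reinjected after one and three days. Interconversion will not justify combining them, since possibly only one crystallizes, and only when fresh. Support for this comes from a single protein, so we will tabulate hits by species and time since elution without assuming a winner.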